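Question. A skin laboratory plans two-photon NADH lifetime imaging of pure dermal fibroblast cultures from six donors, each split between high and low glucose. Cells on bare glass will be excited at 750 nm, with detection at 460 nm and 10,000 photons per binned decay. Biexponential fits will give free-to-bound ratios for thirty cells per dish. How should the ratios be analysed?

Model answer. The common worry is too few photons for two components, but 10,000 per decay is ample.

A subtler issue is that all light in one band is assigned to one molecule, so a substantial second emitter could masquerade as a biological effect. In flow cytometry, a fluorescent inhibitor can make reporter-negative cells score positive in this way. Among skin cells the candidate is keratin, whose 1.5 ns fluorescence passes for bound NADH in keratinocytes despite good fits, especially with excitation from about 780 nm. That requires keratin in the imaged material, and pure fibroblast cultures lack it.

The conventional assignment can therefore stand, without keratin controls. Take the fast amplitude as free NADH and the slow as bound, calculate each cell's ratio, and average within each dish. Compare glucose conditions by a paired analysis of the six donors, reporting the mean difference and its confidence interval.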